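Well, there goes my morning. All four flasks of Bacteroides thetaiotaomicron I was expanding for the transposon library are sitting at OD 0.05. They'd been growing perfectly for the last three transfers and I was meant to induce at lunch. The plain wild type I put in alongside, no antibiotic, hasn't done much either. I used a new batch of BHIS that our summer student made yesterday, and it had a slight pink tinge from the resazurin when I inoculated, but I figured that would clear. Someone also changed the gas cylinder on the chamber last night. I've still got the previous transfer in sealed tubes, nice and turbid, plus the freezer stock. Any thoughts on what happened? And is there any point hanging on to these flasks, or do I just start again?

Oxygen is much the likeliest cause. Pink resazurin means the medium was oxidised when you inoculated, and the stalled wild type points away from your construct or antibiotic. The BHIS may have had too little time to reduce, or its cysteine was old or left out. Next comes the chamber, through a leak or a cylinder without hydrogen. Missing hemin is third, although it wouldn't explain the pink.

I'd start again. B. theta tolerates oxygen fairly well, so keep the flasks overnight as a test, but don't use them for the library when you have unstressed cells available.

Before opening your good tubes, check the chamber. You want roughly 2 to 3% hydrogen and oxygen below about 20 ppm. Read the cylinder label, check the connection, and swap in regenerated catalyst. Without a monitor, leave out a shallow dish of previously reduced medium. If it turns pink, fix the gas supply and purge. If it stays colourless, suspect the new batch, and ask your student to walk you through what went in.

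Meanwhile, remake the BHIS with fresh cysteine at 0.5 to 1 g/L and hemin at 5 mg/L, added after autoclaving, plus your usual bicarbonate. Leave it loosely capped in the working chamber overnight, or longer for large volumes, until colourless. If you have any old medium, inoculate wild type into that and the suspect batch side by side. Growth only in the old batch implicates the medium, while failure in both points to the chamber or incubator temperature.

Restart from the sealed tubes at 1:50 to 1:100 with selection if they're only a day or two old. Start a culture from the freezer too, and favour that if you can spare a day, since extra passages give leaky transposition more time to skew the pool. With reduced medium on hand, you could induce tomorrow. In future, test each batch overnight with wild type before committing the flasks.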